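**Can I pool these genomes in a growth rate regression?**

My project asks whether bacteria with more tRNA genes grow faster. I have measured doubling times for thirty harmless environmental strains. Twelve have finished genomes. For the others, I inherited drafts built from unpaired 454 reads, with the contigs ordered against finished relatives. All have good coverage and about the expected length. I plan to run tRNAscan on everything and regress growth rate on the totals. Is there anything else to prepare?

Don't pool the raw totals. Your drafts can be missing half their tRNAs despite their length and coverage. Contigs break at rRNA operons and repetitive tandem arrays, and the tRNAs there often vanish completely from the ordered sequence. Strains with more of these loci stand to lose more genes, which could flatten or distort the very relationship you are testing. A single correction factor will not fix that.

For each draft, scan its finished relative with the same settings. Subtract all tRNAs in rRNA operons and in repetitive arrays roughly a read long or longer, leaving no copy behind. That approximates what the draft should show. The size of the loss outside E. coli K-12 is uncertain, so align each pair and see whether the missing loci sit at contig breaks.

If they do, treat the draft's total as a lower bound. Fit the main regression to the finished genomes, and use relatives' counts only as labelled proxies in a secondary analysis. To measure the other strains properly, get reads that span the repeats, since another 454 run would leave the same holes.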